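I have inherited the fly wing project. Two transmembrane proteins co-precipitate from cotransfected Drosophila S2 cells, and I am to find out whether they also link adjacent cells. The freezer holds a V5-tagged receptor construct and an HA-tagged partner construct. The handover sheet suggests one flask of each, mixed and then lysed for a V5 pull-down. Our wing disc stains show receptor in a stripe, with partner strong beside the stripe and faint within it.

That faint staining matters. Receptor cells naturally have some partner, and might need it to hold a neighbour's copy. One construct per flask could give me a blank however often I repeated it.

I'll check S2 cells for endogenous partner and build a version with a cytoplasmic Myc tag that spares binding motifs. Alongside the suggested mix, I'll run the essential one, receptor-plus-Myc cells with HA cells, matching receptor and HA levels. HA stays out of the receptor flask, so any recovered HA came from other cells.

My controls will omit the receptor, replace HA cells with empty-vector cells, or pool separately prepared lysates. After co-culture I'll precipitate V5, blot inputs and precipitates for all three tags, and divide HA by recovered V5. That ratio must beat the empty-vector and pooled controls, with the receptor-free lane clean.

Signal only with Myc partner present would support the requirement, without proving direct binding. Nobody knows how common this is, so I'll test both mixes. Two blanks would mean only that I detected nothing under these conditions.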